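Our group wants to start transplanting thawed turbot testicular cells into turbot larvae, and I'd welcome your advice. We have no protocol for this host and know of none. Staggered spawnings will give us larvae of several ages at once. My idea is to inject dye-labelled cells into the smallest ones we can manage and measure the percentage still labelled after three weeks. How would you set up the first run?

Use it to choose the host stage. In some fish, the youngest injectable larvae incorporate far fewer transplants than those starting metamorphosis, so check before committing your turbot.

Inject one cell preparation on the same day into larvae before, at the onset of and late in metamorphosis. After three weeks, score abdominal label against uninjected controls, divide positives by the number injected, and section a few. If rates match or label lies outside the gonad, examine cell quality and scoring. Otherwise, adopt the stage with the highest rate and label inside the gonad.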